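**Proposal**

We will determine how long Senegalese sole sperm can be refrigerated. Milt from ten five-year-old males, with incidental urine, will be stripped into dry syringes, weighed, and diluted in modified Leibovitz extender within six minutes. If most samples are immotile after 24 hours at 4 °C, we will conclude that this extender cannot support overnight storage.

**Review**

The protective treatment begins only after a delay, and anything that decays meanwhile will be charged to the treatment. Binding assays suffer similarly: a truncated protein can degrade in cell extract, possibly through the proteasome, and be mistaken for a weak binder.

Here urine probably activates the sperm during weighing. A few undiluted minutes lower motility and leave fewer samples motile the next day, so the extender could be condemned unfairly.

As urine is practically unavoidable, please preload the syringes with four volumes of extender per expected volume of milt, and draw everything directly in. Measure afterwards and top up to 4:1. Some decline will remain, so score at collection, six hours and 24 hours before judging the extender.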